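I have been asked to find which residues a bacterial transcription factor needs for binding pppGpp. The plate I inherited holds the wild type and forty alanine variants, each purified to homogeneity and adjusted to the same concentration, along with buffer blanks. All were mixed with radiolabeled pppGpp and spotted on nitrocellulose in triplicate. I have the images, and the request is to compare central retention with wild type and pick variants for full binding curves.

Label at the center of a spot reflects every protein in the well that captures it. In lysates, that includes host GTP-binding proteins, and overexpressed ones can widen a plate's spread until a selective binder misses the cutoff. For a lysate library, I would therefore screen every well both with and without 100 µM unlabeled GTP.

These wells, however, each contain one purified version of the same protein. There is no host binding to suppress, and my reference is the wild type, so unrelated GTPases cannot distort the comparison. A second pass with GTP has no hidden binder to uncover here.

I will do the analysis as requested. Fraction bound is (inner signal − inner area × outer-ring signal per area)/total signal. I will average the triplicates, check that wild type is well clear of the blanks, and select variants with reproducibly reduced retention. Those get protein titrations to estimate Kd, plus a folding check, because an alanine substitution can weaken binding by destabilizing the protein.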